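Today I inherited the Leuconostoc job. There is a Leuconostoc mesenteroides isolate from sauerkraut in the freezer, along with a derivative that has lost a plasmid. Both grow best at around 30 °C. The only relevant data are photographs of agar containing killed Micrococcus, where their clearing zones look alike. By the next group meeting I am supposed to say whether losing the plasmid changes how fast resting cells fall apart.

My first thought is a quick Triton assay. But if the plasmid affects the membrane, permeabilizing both strains could make them look identical, and the halos could miss that too. Simply omitting detergent at 30 °C risks two flat, uninformative curves.

So I need warmth as a separate push. I will use 30 °C and 37 °C, with and without 0.05% Triton X-100, and look especially at warm, plain buffer. If wells run short, heat-killed controls go first and the 37 °C pair stays.

That means three independent cultures each, collected near OD600 0.6, washed, and brought to about 0.7 in 50 mM potassium phosphate, pH 7.0. Every suspension feeds all four conditions. I will take readings each quarter hour, subtract blanks, and express loss from the starting OD as 100 × (1 − ODt/OD0). Within a condition, I will believe a gap only if it exceeds culture scatter and returns on another day.

This reasoning rests on one lactococcal family, so I must check that 37 °C actually increases lysis in my isolate.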